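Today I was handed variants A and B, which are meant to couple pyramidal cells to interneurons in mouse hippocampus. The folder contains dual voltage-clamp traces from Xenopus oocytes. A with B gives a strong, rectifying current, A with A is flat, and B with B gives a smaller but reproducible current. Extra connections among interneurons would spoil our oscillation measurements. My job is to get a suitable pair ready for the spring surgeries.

Most people would start mutating B's docking loops until the oocyte trace went flat. That could take months and weaken a pair that already works, since self-coupling in oocytes need not appear in mammalian cells. The precedent is one variant with no established mechanism, so I must measure B myself.

My deciding experiment will be dual patch clamp in Cx43/Cx45-deficient HEK cells. After checking surface expression, I will collect about ten pairs each for A–A, B–B, A–B and untransfected controls. From −45 mV, I will step one cell between −160 and +70 mV, then compare currents at the largest voltage difference with controls by corrected rank-sum tests.

If B–B conducts, I redesign. If only A–B conducts and the confidence intervals exclude troublesome leakage, I proceed to Cx36 and Cx43 docking checks, then to mice with untreated, A–A, B–B and A–B groups. Because oscillations and behaviour could miss weak coupling, I will also patch neighbouring B-expressing interneurons. Coassembly with native Cx36 will remain an open question.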